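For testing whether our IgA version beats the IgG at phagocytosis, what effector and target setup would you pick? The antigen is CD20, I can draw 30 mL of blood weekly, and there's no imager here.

I'd use monocyte-derived macrophages against Ramos cells, read by flow. Macrophages carry both CD89 and Fcγ receptors and engulf whole B cells, so both antibodies get a fair test.

1. Isolate monocytes and culture for seven days in 50 ng/mL M-CSF. Expect roughly 1.5 to 3 million macrophages per draw, and confirm CD89 expression.
2. Label targets with CFSE and coat with each antibody at six fivefold dilutions from about 70 nM. Compare molar concentrations, and check that binding is similar and neither preparation is aggregated.
3. Mix 25,000 macrophages with 50,000 targets for two hours at 37°C, in duplicate. Use heat-inactivated FBS, since human serum immunoglobulins compete for the receptors.
4. Detach, then stain for CD11b and CD19. Score CFSE-bright, CD11b-positive, CD19-negative cells, because attached targets remain accessible to the CD19 antibody.
5. Include both isotypes, rituximab, cytochalasin D and a CD89 block. Compare plateau and EC50 over at least three runs, ideally with different donors.

I'd also test fresh neutrophils from the same draw, since that is where IgA is likeliest to win. They mostly nibble targets, so dye uptake alone doesn't demonstrate phagocytosis. Measure surviving targets with counting beads after four hours at about 40 neutrophils per target, and report that as killing.

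If IgA looks weak on macrophages, try GM-CSF differentiation before concluding that it loses.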